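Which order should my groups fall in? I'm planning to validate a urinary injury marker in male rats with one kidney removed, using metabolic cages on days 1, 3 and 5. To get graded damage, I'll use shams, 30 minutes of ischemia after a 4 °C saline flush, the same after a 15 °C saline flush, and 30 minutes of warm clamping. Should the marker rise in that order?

Best answer: Your scale is ranked by one variable, but a second changes along it. Two groups get a new fluid as well as a new temperature. If the means of delivering a benefit carries its own cost, the expected ranking can flatten or reverse.

Your cooled kidneys will spend their ischemia in unbuffered saline, which probably promotes swelling as sodium pumping fails, while the warm ones keep their blood. A perfectly good marker could appear to run backwards, and you might discard it.

Be prepared for shams lowest, warm clamping next, and both saline groups highest and close together. A warm half-hour is a modest injury, with creatinine dropping by day 3 and necrosis resolving around day 5. Saline at either temperature can produce a higher peak and slower recovery. The benefit of the colder flush appears with a preservation solution such as histidine-tryptophan-ketoglutarate, which injures less than saline and is best at 4 °C. Whether it beats no flush is unsettled.

Other labs have had mixed results, so establish your own ranking. Pilot these groups plus preservation solution at both temperatures and an unflushed vessel-repair control. Then validate the marker against measured creatinine, urea and necrosis scores, instead of the group labels.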